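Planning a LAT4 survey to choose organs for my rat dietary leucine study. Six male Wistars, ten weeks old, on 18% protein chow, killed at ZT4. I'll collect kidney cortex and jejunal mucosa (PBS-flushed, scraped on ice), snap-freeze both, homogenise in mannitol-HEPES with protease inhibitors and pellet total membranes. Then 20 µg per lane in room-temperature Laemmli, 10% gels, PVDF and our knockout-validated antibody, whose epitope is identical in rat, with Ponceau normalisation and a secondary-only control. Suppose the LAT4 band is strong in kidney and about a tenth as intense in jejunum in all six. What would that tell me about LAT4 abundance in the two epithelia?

Agreement across six rats would rule out an odd animal, but anything inherent in preparing jejunum would also repeat six times. Antibody recognition seems an unlikely culprit, given the knockout validation and identical epitope, and my secondary-only lane covers signal from mucosal immunoglobulin. ZT4 falls in the resting phase, so feeding rhythms might influence intestinal LAT4, although that would be real biology at the hour I sampled.

What about the material making up each 20 µg? A scrape includes lamina propria and crypts, while cortex contains several nephron segments and abundant mitochondrial membrane. Neither is pure basolateral membrane, so I cannot calculate copies per cell. Both are largely epithelial, though, and I doubt dilution alone could produce a tenfold gap.

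The harder problem is that only the jejunum arrives coated in pancreatic proteases. Flushing removes luminal contents but leaves enzyme in the mucus, which I then scrape up, freeze and homogenise with the cells. My inhibitors help, but may not fully suppress that load, and reversible ones are lost with the supernatant unless replenished. Room-temperature Laemmli avoids aggregating the transporter, yet can unfold it while sturdy proteases remain active. A single cut could remove LAT4 from its expected position. Ponceau would expose wholesale digestion but could miss clipping of a vulnerable tail or loop, and knockout validation says nothing about recovery.

I would therefore read the result as about tenfold less intact LAT4 recovered per unit membrane protein, with abundance in the living epithelia still unsettled. Degradation is only a risk, but plausible enough that I would not drop jejunum on this blot. My one addition will be to homogenise kidney and jejunal portions together and carry them through to loading beside each tissue alone, matching the kidney input per lane. If the kidney signal shrinks in the mixture, the ratio is untrustworthy. If the signals add up, I will be reasonably sure that jejunum really has less under these conditions.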